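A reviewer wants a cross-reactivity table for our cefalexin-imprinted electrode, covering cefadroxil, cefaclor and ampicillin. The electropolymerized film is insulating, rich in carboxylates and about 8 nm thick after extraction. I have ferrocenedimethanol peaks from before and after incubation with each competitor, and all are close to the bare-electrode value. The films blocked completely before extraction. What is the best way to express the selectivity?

Ordinarily you would divide each competitor's response by cefalexin's, but these unchanged peaks cannot show that competitors stay unbound. Your extracted film scarcely hinders ferrocenedimethanol, whatever it did beforehand, so binding can pass unseen.

Repeat the panel with ferricyanide, which thin anionic films are likelier to keep restricting. That preference is lightly tested, so first confirm a baseline clearly below bare and a drop with cefalexin. Using fresh films and equal concentrations, calculate each drug's (before − after)/before. Tabulate these relative to cefalexin, alongside non-imprinted controls, and expect some cross-reactivity.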